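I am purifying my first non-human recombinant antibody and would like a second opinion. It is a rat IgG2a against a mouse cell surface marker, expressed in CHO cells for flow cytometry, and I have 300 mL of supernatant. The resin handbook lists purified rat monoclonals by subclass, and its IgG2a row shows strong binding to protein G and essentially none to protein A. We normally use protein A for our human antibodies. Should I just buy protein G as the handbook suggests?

Yes, follow the handbook. A binding recommendation deserves a second look when it comes from whole serum and you are expressing one subclass, because the behaviour of a mixture can hide that of an individual member. That is how people could wrongly dismiss protein A for recombinant black flying fox IgG1.

Your table reports purified monoclonals by subclass, and you have read the row for the very subclass you are making. The evidence already concerns your Fc, so there is no reason to align contact residues or run a protein A trial first.

Clarify the supernatant and load it onto protein G at neutral pH, staying below the stated capacity. Wash with the recommended binding buffer, then elute with 100 mM glycine-HCl, pH 2.7, into tubes containing enough Tris to neutralise the fractions. Exchange into PBS. Hold on to the flow-through until a reducing gel shows the expected bands near 50 and 25 kDa in your eluate, and titrate the antibody on cells that carry the marker.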